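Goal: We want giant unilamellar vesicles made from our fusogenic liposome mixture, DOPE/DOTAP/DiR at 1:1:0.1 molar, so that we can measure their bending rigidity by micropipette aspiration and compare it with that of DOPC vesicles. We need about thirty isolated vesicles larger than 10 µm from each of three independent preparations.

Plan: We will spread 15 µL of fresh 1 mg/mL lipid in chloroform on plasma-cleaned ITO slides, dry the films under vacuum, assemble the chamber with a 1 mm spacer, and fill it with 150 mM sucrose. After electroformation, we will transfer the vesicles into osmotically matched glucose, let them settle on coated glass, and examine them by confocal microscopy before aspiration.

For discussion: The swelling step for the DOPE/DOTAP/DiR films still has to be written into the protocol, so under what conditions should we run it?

Nearly half of our film is DOPE, whose small headgroup favors inverted structures over flat bilayers. On its own, hydrated DOPE leaves the bilayer phase at around 10°C, and warming strengthens that preference. DOTAP should stabilize bilayers considerably, especially in salt-free sucrose where its charge is barely screened, but we chose this mixture because it fuses easily, so we should not assume a wide margin.

That matters as the film takes up water. Any DOPE-rich patches could turn into nonlamellar aggregates and stay on the ITO, while the more DOTAP-rich material swells away. We might get few vesicles or, more misleadingly, attractive vesicles with the wrong composition. DiR fluorescence would not tell us their DOPE content, and we would assign their rigidity to a mixture they no longer represent.

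The usual reason for swelling warm is to melt the lipid chains, but both main lipids have oleoyl chains and should remain fluid in the cold room. DiR has saturated chains, though at under five mole percent it is unlikely to stiffen the whole film. Heat therefore offers us little, while encouraging both inverted phases and oxidation. Cooling should mainly cost us time. Nor do we need the high frequencies used for salty buffers, since we are swelling in sucrose.

The vesicles could also be lost after a successful swelling. They are strongly cationic, so they may stick to or burst on bare glass, and a negatively charged coating such as BSA or casein may not protect them. That could look like failed electroformation, or leave us aspirating vesicles already under tension.

We should swell at about 4°C, using a 10 Hz sine wave ramped to roughly 1 V rms and held for two to three hours, followed by 20 minutes at 3 Hz for detachment. We can be fairly sure that heating is unhelpful, though less sure how much cold will improve on room temperature. Our two precautions should be to use a neutral PEG coating on both glass and pipettes, and to bring each sample to the DOPC measurement temperature only shortly before aspiration.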